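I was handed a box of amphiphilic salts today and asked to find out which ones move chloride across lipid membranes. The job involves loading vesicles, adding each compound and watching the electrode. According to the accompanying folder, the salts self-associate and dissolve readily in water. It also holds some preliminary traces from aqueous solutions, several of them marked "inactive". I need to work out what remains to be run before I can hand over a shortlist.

I can't trust "inactive" yet, because plain-water stocks can hide transport that DMSO delivery reveals. I'll default to 5 mM in neat DMSO and rerun those negatives, dosing stirred vesicles directly from 10 mol% upward against matching blanks.

Still, 95:5 water/ethanol serves about equally well for some such salts in pH-gradient assays, for reasons unknown. With other labs getting mixed outcomes, I should check mine from all three solvents, keeping assay, dose and vesicle batch fixed. My shortlist will specify each stock's solvent and concentration.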